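Things that lie beside a structure are easily counted as part of it. Microbiologists meet this when they grow bacterial films under a gentle current. Cells that have simply sunk onto the surface take up stain like firmly anchored ones, swelling the apparent film until a stronger current sweeps them off.

Microscopists meet it when two kinds of pit sit side by side in a cell's membrane. A protein edging a clathrin pit blurs into the neighbouring caveola and seems to live there. Staining clathrin separately exposes the ambiguity. In each case, the neighbour must be removed or made visible.

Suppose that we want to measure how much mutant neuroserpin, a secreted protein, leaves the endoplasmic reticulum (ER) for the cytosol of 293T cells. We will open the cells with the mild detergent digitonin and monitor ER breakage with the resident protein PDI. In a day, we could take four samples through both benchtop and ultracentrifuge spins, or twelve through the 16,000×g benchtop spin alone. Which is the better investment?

Choose by what each method leaves mixed in with its target. The benchtop spin is the gentle current. It removes bulk ER but leaves the tiny vesicles that ferry proteins onward, and any neuroserpin inside them looks cytosolic without having crossed a membrane. Twelve samples would only make that overestimate more precise.

An absence of PDI is no reassurance, because PDI largely stays in the ER. The benchtop supernatant sets an upper limit on the free protein extracted, and vesicles could account for a little of its signal or all of it.

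Take the four samples, and clear them at 100,000×g for 30 minutes at 4°C. Give the neighbour its own label by blotting for the vesicle protein ERGIC-53, which should leave the supernatant. Finally, add the protease trypsin to both supernatants without further detergent. Free neuroserpin should vanish, while enclosed neuroserpin should survive until Triton X-100 dissolves its membrane.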